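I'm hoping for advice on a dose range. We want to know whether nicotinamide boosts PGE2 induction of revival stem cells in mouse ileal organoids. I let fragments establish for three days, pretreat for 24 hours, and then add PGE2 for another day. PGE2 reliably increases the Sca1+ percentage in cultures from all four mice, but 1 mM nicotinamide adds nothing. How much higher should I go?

Keep 1 mM for now, and start two days earlier. YAP, which drives the revival state, switches on by itself for about the first 72 hours of culture. If nicotinamide only prolongs that activity, you are adding it when little remains. PGE2 also works in older cultures, so your control cannot rule this out.

Plate on Day 0 and give nicotinamide or vehicle on Day 1. Refresh on Day 2 with or without 500 nM PGE2, using less if the response saturates. On Day 3, measure Sca1 among live cells. Controls of the same age will account for the passaging background. Run 500 µM melatonin alongside to check that you can detect potentiation.

For each mouse, compute (combination − PGE2 alone) − (nicotinamide alone − vehicle), and confirm consistently positive values with Clu expression.

This timing effect is known only for high-dose melatonin, so include a Day 3 start with equal exposures, and stain untreated wells daily through Day 4 for nuclear YAP. Raise the dose only if early addition also fails.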